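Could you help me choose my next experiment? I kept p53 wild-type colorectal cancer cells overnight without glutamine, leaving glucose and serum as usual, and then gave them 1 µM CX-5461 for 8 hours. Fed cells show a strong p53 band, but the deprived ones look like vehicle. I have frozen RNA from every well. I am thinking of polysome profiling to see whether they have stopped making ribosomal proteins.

Thaw that RNA first and measure pre-rRNA with 5′ external transcribed spacer primers. Without glutamine, 1 µM can leave the precursor undepleted and p53 flat even though uL5 and uL18 are still being made. You may simply have applied no effective stress.

Next, repeat with vehicle, 1 µM and 10 µM in both media, comparing each treatment with its own medium's vehicle. The higher dose can bring back both responses, though you must confirm that in your line. Save downstream experiments for a dose at which pre-rRNA drops and p53 still stays put.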